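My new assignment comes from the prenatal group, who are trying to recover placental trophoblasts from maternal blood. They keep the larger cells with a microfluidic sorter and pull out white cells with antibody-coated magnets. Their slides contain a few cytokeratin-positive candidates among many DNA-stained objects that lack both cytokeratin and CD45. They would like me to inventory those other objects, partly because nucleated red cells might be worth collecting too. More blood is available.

Nothing in this workflow requires an object to have a plasma membrane. Bare nuclei can pass the size selection, escape the magnets and remain blank with surface antibodies. In similar tumor cell preparations they can considerably outnumber erythroblasts. That evidence is thin and may not transfer to pregnancy, so I need to measure them here.

I'll stain their envelopes with fluorescent concanavalin A, titrated to separate isolated nuclei from whole cells. Our cytokeratin stain needs permeabilization, which exposes internal membranes, so I'll try the lectin before fixation and check that the contrast survives.

After excluding trophoblasts, I'll call a DNA-positive object a bare nucleus if it binds lectin and lacks CD45/CD16, glycophorin A and CD41. Brightfield should show no cytoplasm. Nucleated red cells must show glycophorin A alone, leukocytes CD45/CD16 alone, and megakaryocytes continuous CD41 alone with suitable morphology. Other patterns remain unassigned.

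I'll give each count per milliliter and as a fraction of all nontrophoblast DNA events, with nonpregnant donor blood processed identically. The lectin won't tell me whether a nucleus is fetal or maternal.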